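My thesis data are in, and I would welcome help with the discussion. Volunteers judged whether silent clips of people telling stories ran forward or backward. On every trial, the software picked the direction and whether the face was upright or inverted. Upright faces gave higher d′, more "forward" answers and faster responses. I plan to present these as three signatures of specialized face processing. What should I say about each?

Report the d′ advantage, but qualify the other two. Mixing orientations can itself produce criterion and speed differences, apparently because people associate upright with "forward" and because switching particularly slows inverted trials. Those explanations remain unconfirmed.

Before crediting face processing, run a control with one orientation per block, a break between blocks, and half the volunteers in each order. Keep direction random. Ideally, allocate new volunteers randomly to this design or your original, match trial counts, and test the design-by-orientation interaction. Expect the sensitivity gap to persist, while the others may shrink or vanish.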